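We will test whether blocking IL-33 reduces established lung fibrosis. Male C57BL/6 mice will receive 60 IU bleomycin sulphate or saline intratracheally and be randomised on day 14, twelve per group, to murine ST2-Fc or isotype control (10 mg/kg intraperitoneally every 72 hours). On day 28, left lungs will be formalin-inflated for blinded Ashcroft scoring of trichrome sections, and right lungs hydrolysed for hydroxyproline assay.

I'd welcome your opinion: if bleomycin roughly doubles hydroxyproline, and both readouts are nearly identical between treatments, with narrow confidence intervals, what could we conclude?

My first question is whether ST2-Fc reaches the lung. A 25 g mouse receives 250 µg per dose, and Fc fusions are absorbed well from the peritoneum. I would roughly expect plasma concentrations of tens to hundreds of nanomolar, with a useful fraction entering injured, leaky lung. That should comfortably exceed extracellular IL-33, so exposure would have to be far below expectation to explain the result. Drug measurement in terminal samples would confirm it, but I consider failed delivery unlikely.

I also wonder what else differs between the arms. Both receive the same injections and an Fc-bearing protein, and randomising on day 14 balances the initial injury and early deaths. Spontaneous resolution affects both, and would hide a benefit only if little fibrosis remained. Doubled hydroxyproline on day 28 leaves ample room for improvement, provided I compare content per right lung, since normalising to weight introduces differences in oedema and cellularity.

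I would conclude that ST2-Fc at this regimen, given from day 14 to day 28, does not meaningfully reduce established bleomycin fibrosis in male mice. I would express the confidence limit as a fraction of the bleomycin-induced collagen excess. This is an informative negative result, although it leaves open an earlier role for IL-33 or an intracellular one.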